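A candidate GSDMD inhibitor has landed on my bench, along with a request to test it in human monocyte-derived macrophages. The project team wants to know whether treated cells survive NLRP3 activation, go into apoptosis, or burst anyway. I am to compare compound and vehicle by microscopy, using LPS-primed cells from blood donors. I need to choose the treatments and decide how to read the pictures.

Most people would add nigericin, look for swelling, and conclude that swollen cells mean the compound failed. Yet mouse bone marrow-derived macrophages with no GSDMD at all can swell after nigericin, with apoptotic caspases active, whereas ATP makes them shrink. Even that result differs among laboratories, so I must test whether it extends to an inhibitor in human cells.

I'll split compound and vehicle wells among 20 µM nigericin, 5 mM ATP and LPS alone. Extra ATP wells get an NLRP3 inhibitor to reveal unrelated blebbing. Caspase-3/7 reporter and 0.1 µg/mL propidium iodide go in two hours early, and I'll watch for several hours from stimulation. Pyroptotic cells glow too, so only a reporter signal that precedes leakage adds support for apoptosis.

If compound-treated cells shrink and glow well before leaking with nigericin, I'll stay with it. No signal with either trigger sends me back to priming and detection. If glowing cells swell with nigericin but shrink with ATP, and blocking NLRP3 prevents lasting fragmentation, I'll use ATP. Otherwise, I'll drop shape as my readout.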